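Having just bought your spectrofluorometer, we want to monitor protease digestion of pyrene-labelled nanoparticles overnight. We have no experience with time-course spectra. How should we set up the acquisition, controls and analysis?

Record a full emission spectrum at each time point using the software's repeated-scan mode, so you can spot artefacts afterwards. Start with excitation at about 340 nm and emission from 360 to 550 nm, in 0.5 nm steps at 0.1 to 0.2 seconds each. Use an emission bandwidth of 1 to 2 nm to resolve the pyrene peaks and about 3 nm for excitation. Scan every 5 minutes for the first hour, then every 20, with the shutter closed between scans to limit bleaching.

Use a stoppered quartz fluorescence cuvette at 37 °C with gentle stirring. Dilute the particles to an absorbance below 0.1 at the excitation wavelength, and set the signal to about a third of the detector's linear range, since it may rise. Warm the buffer beforehand to prevent bubbles, equilibrate for 15 minutes and record three baseline scans. Then add fresh enzyme in a small volume and note the time. For proteinase K, 0.1 mg/mL is a reasonable start. Keep all settings fixed.

The essential control is particles without enzyme on the same schedule, using a cell changer or a second night. Also record buffer and enzyme-only blanks, and ideally particles with inhibited enzyme to reveal changes caused by protein binding. For ester-containing polymers, a hydrolysed sample (try 2 mM NaOH for 24 hours at 37 °C) shows which way degradation moves your signal. Aim for three independent digests.

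Subtract the matching blank, then plot total intensity, the ratio of band III to band I (roughly 386 and 376 nm, depending on the label), and the ratio of the excimer band near 480 nm to band I. A falling III/I generally means more polar surroundings, although attached pyrene responds less than free pyrene. Digestion need not lower it: in end-labelled poly(ester amide) particles, the label can start in water-like surroundings and III/I rises by roughly a tenth. These ratios can rise and then fall, so follow the change from baseline and do not convert it to percentage degraded. If III/I peaks, compare rates by time to the peak, which can come well before digestion ends. Check a few time points by light scattering or HPLC before quoting rates.

Try a two-hour daytime run first, and before leaving it overnight, turn on autosave and disable computer sleep and automatic updates.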